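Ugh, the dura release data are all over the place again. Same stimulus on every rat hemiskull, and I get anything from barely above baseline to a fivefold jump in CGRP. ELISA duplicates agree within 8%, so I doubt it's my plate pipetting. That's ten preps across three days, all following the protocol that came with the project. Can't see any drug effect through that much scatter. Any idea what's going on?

I'd suspect the baselines first, because a variable denominator can produce that spread in fold change by itself. Your duplicates only vouch for the plate pipetting. Plot basal and stimulated CGRP separately in pg/ml, marked by day and dissection order, and check these in turn:

1. The dura may be damaged or still settling. High baselines with weak responses point here. Lift the brain out without touching the dura, keep it wet, and wash for at least 30 minutes in gassed synthetic interstitial fluid. Take two baselines, and wash longer if they are still falling.
2. Baselines may be near the assay floor, where small errors give huge ratios. If stimulated values agree reasonably well, analyse the increase over baseline instead, and dilute the samples less.
3. Stimulus delivery may vary, which would give steady baselines with scattered responses. Keep the skulls level in a humid chamber at 37 °C, and use a fixed volume, typically 300 to 500 µl, for exactly five minutes. Make the stimulus fresh, and increase it if it is near threshold.
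4. CGRP may be degrading or sticking to tubes. Suspect this if values track sample waiting time. Collect into cold low-binding tubes with peptidase inhibitors, then assay or freeze promptly. Differences between days could also be plate effects, so put a pooled sample on every plate.

Next time, run three rats without drug, treating both halves identically and finishing with 60 mM potassium after a washout. A weak stimulus response with a good potassium response implicates the stimulus, while failure of both suggests tissue damage or peptide loss.

If the halves agree but rats differ, give one half drug and the other vehicle, randomise sides and analyse them as pairs. I'd use that design regardless, with exclusion criteria for baselines set beforehand. If the halves still disagree, have someone experienced watch a dissection before you use more animals.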